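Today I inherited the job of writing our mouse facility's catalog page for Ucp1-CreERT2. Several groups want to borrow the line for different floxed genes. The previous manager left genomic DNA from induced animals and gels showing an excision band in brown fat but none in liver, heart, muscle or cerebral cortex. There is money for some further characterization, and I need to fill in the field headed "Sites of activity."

My first thought is to buy more PCRs, but even a sensitive DNA assay says nothing about tissue left in the carcass. This line can recombine in a minority of choroid plexus cells, a small one, while target mRNA holds steady in hypothalamus, striatum and peripheral comparison organs. I could double my list and never include that structure.

I'll spend the money on a Rosa26-tdTomato cross first, using our borrowers' induction age, dosing and housing temperature. I need Cre-negative controls for autofluorescence and uninduced carriers for leak. I'll screen organs broadly by stereomicroscope, then section, keeping the ventricles and plexus together. Labeled sites become the PCR list. Each group must test those sites for its own allele, which may recombine less readily.

For now I'll write: "Highly selective for brown fat among tissues tested. Limited, qualitative evidence indicates sparse reporter recombination in choroid plexus, which we have not examined. If your gene could act there to cause your phenotype, check its deletion and confirm with an independent driver."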